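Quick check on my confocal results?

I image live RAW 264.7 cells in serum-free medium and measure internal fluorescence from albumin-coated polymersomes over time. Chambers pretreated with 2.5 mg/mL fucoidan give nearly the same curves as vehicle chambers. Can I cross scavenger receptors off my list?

Intracellular brightness accumulates from every entry route, and saturating fucoidan can promote polymersome uptake while blocking receptors. Overlapping curves could reflect both effects.

Image bare and coated particles side by side, with and without fucoidan, keeping everything serum-free. At a fixed time, calculate background-subtracted fucoidan/vehicle ratios per biological replicate, and test the coating-by-treatment interaction on log intensity. If only bare uptake rises, blockade may be concealed, so follow up with SR-A1 knockdown. Evidence for this enhancement is limited, so measure its size in your own chambers.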